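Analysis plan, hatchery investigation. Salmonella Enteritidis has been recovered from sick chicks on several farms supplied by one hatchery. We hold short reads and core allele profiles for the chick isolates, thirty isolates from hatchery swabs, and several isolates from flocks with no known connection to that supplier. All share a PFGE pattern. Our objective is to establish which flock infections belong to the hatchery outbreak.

The customary first pass would be an allele cutoff applied to a UPGMA dendrogram. We will assign membership by clade, because an unrelated isolate can be fewer alleles from outbreak members than they are from each other. UPGMA assumes equal evolutionary rates and may join that outsider before a divergent member.

We will combine assembly-based and assembly-free calls, ignore missing loci pairwise, and build a neighbor-joining tree, which permits unequal rates. An isolate of the same sequence type with another PFGE pattern will root it. Flocks within the clade holding hatchery isolates and linked cases will be provisional members, with distances reported alongside.

Every assignment, however close, will be confirmed by whole-genome MLST. We will list the variants separating each excluded isolate from all members, inspect reads where analyses conflict, and settle membership together with chick delivery records.

Support for this approach is limited and comes from Listeria. We will check its performance here by seeing whether the unconnected flocks fall outside the clade in both analyses.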